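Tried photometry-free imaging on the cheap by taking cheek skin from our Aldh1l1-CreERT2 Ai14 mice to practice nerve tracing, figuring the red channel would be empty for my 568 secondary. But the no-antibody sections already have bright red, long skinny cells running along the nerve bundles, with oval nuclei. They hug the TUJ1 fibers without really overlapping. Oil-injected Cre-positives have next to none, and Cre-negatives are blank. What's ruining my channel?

That's almost certainly tdTomato from Ai14, most likely in Schwann cells, given their shape and how they hug the axons. Aldh1l1-CreERT2 can recombine in peripheral glia as well as astrocytes, and tdTomato survives fixation and overlaps heavily with 568. Your controls show that the signal needs Cre and tamoxifen, which rules out autofluorescence.

Move TUJ1 to a 647 secondary, starting at 1:500, and check the filters against a no-antibody section. A 488 secondary also works, though hair and skin autofluoresce more there. If you only have 568, practice on Cre-negative tissue, since bleaching tdTomato is unreliable.

To confirm the identity, stain for SOX10 in 647 with TUJ1 in 488 and look for positive nuclei inside the red cells in a confocal stack. S100B is a good alternative. If they're negative, try PDGFRα for nerve fibroblasts. Heat retrieval can kill native tdTomato, so add an anti-RFP if you need that step.

You also get a free glial counterstain for your tracing. Do tell anyone using this driver for knockouts, though, because their deletion may extend to peripheral nerves.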